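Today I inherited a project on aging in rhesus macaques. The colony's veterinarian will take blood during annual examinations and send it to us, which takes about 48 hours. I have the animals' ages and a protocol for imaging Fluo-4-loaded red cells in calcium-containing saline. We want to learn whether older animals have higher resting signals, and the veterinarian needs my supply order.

Each intensity will arise from calcium leaking in from my saline while the cell spends ATP pushing it out. Two warm days in heparin or EDTA would probably leave starved, leaky cells that look too bright. I will therefore order citrate-phosphate-dextrose-adenine tubes and have them filled completely and shipped at 4°C, protected from freezing. Preserving the cells seems to count for more than preserving plasma calcium. The evidence is human, sparse and inconsistent across labs, so I will first check that stored-to-fresh ratios stay near one in both young and old macaques.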